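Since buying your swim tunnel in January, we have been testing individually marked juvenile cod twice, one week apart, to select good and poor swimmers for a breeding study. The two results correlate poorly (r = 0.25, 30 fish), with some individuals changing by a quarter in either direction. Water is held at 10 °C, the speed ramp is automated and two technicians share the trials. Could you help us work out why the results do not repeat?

My best bet is that your technicians call fatigue differently. Cod often rest against the rear grid before they are exhausted, so the result depends on how much they are encouraged. Plot each fish's change by who ran each trial. If large changes coincide with a change of technician, and consistently favour one person, you have your answer. Agree on one rule, such as ten seconds on the grid despite a standard stimulus, and have both score the same videos until they match.

Next comes the state of the fish, since digestion and handling stress both linger at 10 °C. Check the big changes against time since feeding and catching order. Fast every fish for 48 hours, transfer it in water, and test at the same time of day after a fixed settling period at 0.5 body lengths per second, ideally overnight and at least two hours.

Third, fish may shelter near a wall or brace on the floor in one trial but not the other. Video will show this, along with refusals, where they stop without first bursting and coasting. Darken the front of the working section, clear the flow straightener of bubbles and debris, and rerun refusals another day.

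Your fish may also be too similar for their differences to stand out, although that alone would not explain swings of 25%. With 30 fish, your correlation has a 95% interval of roughly -0.1 to 0.6, so judge progress by the size of individual changes too.

I would retest 12 to 15 fish twice with one technician and these rules, after a practice swim, aiming for most to repeat within about 10%. If they still vary, average three or four trials per fish and breed only from those consistently at the extremes. Adjust for body length before ranking, or you may end up selecting for size.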